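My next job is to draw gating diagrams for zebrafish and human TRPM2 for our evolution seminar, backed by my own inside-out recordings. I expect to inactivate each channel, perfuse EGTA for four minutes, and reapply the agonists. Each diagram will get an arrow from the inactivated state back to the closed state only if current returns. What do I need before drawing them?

EGTA will serve for zebrafish, but it leaves human channels inactivated, likely with Ca²⁺ still trapped. Some human current can return in ligand-free 10 mM CDTA without Mg²⁺, though I shouldn't lean hard on an example nobody has quantified. I'll compare that wash on separate patches with equally long Mg²⁺-free washes in EGTA and in CDTA loaded to 1 nM free Ca²⁺. Recovered channels look faster to inactivate, so I can't assume they regain their original state. If only plain CDTA works, I'll draw a conditional arrow and mark Ca²⁺ release as my working explanation.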